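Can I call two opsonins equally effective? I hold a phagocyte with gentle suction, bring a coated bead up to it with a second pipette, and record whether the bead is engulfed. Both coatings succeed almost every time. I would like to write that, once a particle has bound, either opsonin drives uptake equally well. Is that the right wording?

Counts like these come from contacts you impose, and under those conditions even a weak opsonin can succeed. Its beads might often stay outside after binding in suspension, so keep the pipette for mechanics.

Shake cells with fluorescent beads at matched coating densities, below saturating uptake. Chill, split, and add a membrane-impermeant quencher to one half. By flow cytometry, obtain background-subtracted mean fluorescence across all phagocytes, quenched (Q) and unquenched (U). With r as the quenched-to-unquenched ratio of free beads, rank the opsonins by their internalized fraction, (Q/U − r)/(1 − r).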